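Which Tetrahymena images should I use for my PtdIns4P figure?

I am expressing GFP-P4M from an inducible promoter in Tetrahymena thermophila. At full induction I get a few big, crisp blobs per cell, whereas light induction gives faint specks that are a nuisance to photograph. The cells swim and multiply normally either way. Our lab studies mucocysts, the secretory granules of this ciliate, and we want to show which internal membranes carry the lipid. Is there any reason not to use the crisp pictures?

Blobs like these can arise in two ways. More probe may reveal an existing compartment, or it may interfere with traffic and generate a new one. The latter happens in Toxoplasma, where abundant P4M clusters small vesicles of dense granule cargo, probably by sequestering PtdIns4P. Multiplication stays normal there, so your lively cultures cannot decide the matter. I don't know whether it happens in Tetrahymena, but you can find out.

Stain a mucocyst cargo protein in cells lacking the construct, in your line at several induction levels, and in a non-binding P4M K568A line. Give the controls the same inducer. Score cargo as normally distributed, clustered or absent without looking at GFP, using at least 50 cells per condition in each of three replicates.

If cargo clumps appear only with bright, functional P4M, describe the blobs as probe-induced. Bin cells by total GFP and make your figure from bins whose cargo matches the construct-free cells, even if that means faint specks. The weaker binder GOLPH3 is also worth trying, subject to the same check.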